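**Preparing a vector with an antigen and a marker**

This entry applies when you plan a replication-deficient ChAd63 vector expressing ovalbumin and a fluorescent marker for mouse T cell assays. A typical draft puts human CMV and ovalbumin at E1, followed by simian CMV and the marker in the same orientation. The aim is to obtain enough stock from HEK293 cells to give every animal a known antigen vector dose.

1. **Revise that draft before cloning.** This layout can lose nearly all of its upstream gene within three passages. The promoters probably recombine, although they are only about 61% identical.
2. **Use two single-cassette vectors if cells need not all receive both genes.** Titrate their ratio, because equal doses may not work best.
3. **Otherwise, first try human CMV upstream and human EF1α downstream.** Use different polyadenylation signals and E1 of Ad5. That whole design can give a usable vector, though the promoters' contribution is unproven, so copy it closely. EF1α may be unsuitable clinically because of theoretical integration concerns.
4. **Digest purified viral DNA beside the parental plasmid at the working passage.** Choose enzymes that release ovalbumin, since marker fluorescence cannot show that it remains. A weakened fragment with new bands means rearrangement.
5. **Measure retention by quantitative or digital PCR before dosing.** Matching digests can hide a small deleted population. Divide the ovalbumin/backbone ratio in virus by that in plasmid.
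6. **Set aside rearranged stock and sequence the junction.** A hybrid promoter confirms promoter recombination, while breakpoints elsewhere mean a promoter swap may not help. Choose the rebuild accordingly.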